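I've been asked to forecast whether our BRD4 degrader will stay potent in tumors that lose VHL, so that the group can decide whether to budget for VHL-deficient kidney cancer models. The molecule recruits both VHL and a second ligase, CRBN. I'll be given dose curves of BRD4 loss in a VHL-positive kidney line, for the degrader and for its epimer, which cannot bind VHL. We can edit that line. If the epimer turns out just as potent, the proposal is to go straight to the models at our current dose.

An epimer's curve reflects everything the flipped stereocenter changes, which can go beyond VHL binding. In HEK293 cells, the epimer of the VHL/CRBN degrader AB3067 removes BRD4 more potently than its parent, although the parent needs tens of times more compound once VHL is deleted. I can't assume our series shares that behavior, but if it does, I would forecast no loss of potency and we would badly underdose.

A tumor without VHL will meet our actual drug, so that is the pairing I need. I'll make a matched VHL knockout and test the unchanged degrader in both lines, in threefold steps from 5 pM to 3 µM, following potency and rate over 24 hours. If possible I'll put VHL back, since clonal differences can distort the shift.

The epimer goes on the same plates. Only if it overlays the parent in the knockout, where both depend on CRBN, can the original curves inform the forecast. I'll base the budget recommendation on the parent's knockout-to-wild-type ratio of half-maximal concentrations.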